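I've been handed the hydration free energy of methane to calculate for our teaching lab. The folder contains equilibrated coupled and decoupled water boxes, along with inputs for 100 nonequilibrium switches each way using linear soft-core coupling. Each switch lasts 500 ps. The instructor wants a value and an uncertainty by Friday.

Does the coupling path need changing? It becomes a concern when a bulky solute appears within a few picoseconds, trapping water that is expelled late and irreversibly. That is where enveloping distribution sampling with negative s helps. Methane needs only a tiny cavity, and 500 ps gives water ample time to move aside.

I'll run the linear soft-core inputs as supplied, check that forward and negated backward work distributions overlap, and apply the Bennett acceptance ratio. Bootstrapping the independent switches will give me the uncertainty.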